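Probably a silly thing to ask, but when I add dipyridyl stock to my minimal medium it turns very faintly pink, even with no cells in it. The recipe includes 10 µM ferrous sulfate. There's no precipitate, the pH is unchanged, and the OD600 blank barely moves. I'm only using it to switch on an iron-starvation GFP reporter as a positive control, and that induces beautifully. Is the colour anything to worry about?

No, the colour is expected and shows that the dipyridyl is doing its job. It binds ferrous iron to form a red complex, which looks faintly pink at the 10 µM in your medium. It needs no cells to form, and that same iron binding is what switches on your reporter.

The complex absorbs most strongly near 520 nm and only weakly at 600 nm, which is why your blank barely moves. Its absorbance does overlap GFP emission, but even with all your iron bound it would be only about 0.09 over a 1 cm path, and less in a typical microplate well. That could dim the signal slightly, but it cannot create false induction and won't matter for a strong positive control.

Carry on as you are, using medium plus dipyridyl as the blank for those samples. Add the same concentration at the same point in growth each time so that runs stay comparable. There is no need to remake the medium or leave out the iron, which keeps your uninduced baseline low.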